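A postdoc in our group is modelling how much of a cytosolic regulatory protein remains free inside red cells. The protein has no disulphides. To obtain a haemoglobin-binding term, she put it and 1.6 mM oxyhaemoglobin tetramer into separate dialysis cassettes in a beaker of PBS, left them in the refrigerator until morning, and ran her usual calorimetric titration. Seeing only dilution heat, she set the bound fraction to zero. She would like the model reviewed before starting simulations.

The zero is not yet supported. Her oxyhaemoglobin spent the night above 1 mM with no reductant, which can conceal a real interaction despite refrigeration. Superoxide and peroxide from autoxidation are the suspected cause. The consequence for the model is large: red cells contain about 5 mM tetramer, so a missed low-micromolar interaction would make the regulator almost entirely bound.

She should prepare both proteins again, as any damage may be permanent. The quickest route is to gel-filter them into identical buffer and immediately titrate 600–800 μM regulator into 20–40 μM haemoglobin, subtracting the regulator's dilution heat. If it is insufficiently soluble, she can keep her original arrangement, include fresh 1 mM β-mercaptoethanol throughout dialysis, and subtract a haemoglobin-into-dialysate run.

How widely this problem occurs is uncertain. A known binder that recognises the new haemoglobin but not the old would establish a handling fault here. She should drop the binding term only if sound samples also test negative at another temperature and by pull-down or NMR.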